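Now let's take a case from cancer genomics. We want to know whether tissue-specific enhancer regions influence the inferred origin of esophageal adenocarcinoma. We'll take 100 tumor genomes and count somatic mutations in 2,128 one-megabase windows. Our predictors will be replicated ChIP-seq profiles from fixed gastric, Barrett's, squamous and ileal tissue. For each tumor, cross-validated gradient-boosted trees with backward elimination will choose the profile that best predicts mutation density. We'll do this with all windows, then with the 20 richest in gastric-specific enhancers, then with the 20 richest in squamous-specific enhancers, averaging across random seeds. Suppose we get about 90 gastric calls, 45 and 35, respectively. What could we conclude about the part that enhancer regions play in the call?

Let's ask what each step does besides its intended job. Fixation and antibody capture can give one tissue a cleaner profile than another, which could favour it as a predictor. But we use the same replicated profiles throughout, and megabase bins smooth much local noise, so this is unlikely to explain the fall from 90 calls.

The window filter does much more. It enriches for enhancers, but also discards over 99 percent of our observations. We now ask boosted trees to distinguish highly correlated profiles from 20 points. With tenfold cross-validation, for example, each fit would train on 18 and test on two. The uncertainty in a simple correlation grows roughly tenfold, while the differences between related gut tissues are small. Backward elimination will still name a winner, largely by chance. Averaging seeds reduces algorithmic noise, but reuses the same 20 windows and adds no information.

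The filter also narrows the signal. Enhancer-rich windows tend to be active, early replicating and relatively poor in mutations. We lose the contrast between open and closed chromatin that drives the prediction, and keep noisier counts.

How large could these effects be? With four equally represented tissues, blind choice gives roughly 25 gastric calls. Both 45 and 35 are plausible for a weak remnant of the original signal. Their ten-call gap is also unpersuasive, because all tumors share the same windows, so a few peculiar windows can move many calls together.

We therefore cannot conclude that enhancer regions either drive or weaken the call. The likeliest explanation for both drops is too few windows. We should run many random 20-window sets, matched for mutation density and replication timing, and see whether 45 or 35 is unusual. Better still, we can remove enhancer-rich windows from the full set, or compare subsets of several hundred, each against equally sized matched controls. Only a departure from those controls would implicate enhancer content.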